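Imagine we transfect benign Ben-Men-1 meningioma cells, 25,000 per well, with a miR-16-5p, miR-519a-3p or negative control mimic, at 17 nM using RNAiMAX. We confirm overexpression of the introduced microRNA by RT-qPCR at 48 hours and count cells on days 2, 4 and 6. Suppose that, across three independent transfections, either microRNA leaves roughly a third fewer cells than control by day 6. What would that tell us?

The negative control mimic exposes cells to the same lipid and the same amount of RNA, so we can attribute the difference to the introduced sequences. We might wonder whether one mimic works by raising the other microRNA. However, the two have different seed sequences and come from separate loci, and we have no reason to expect either to induce the other. Competition for Argonaute would tend to lower endogenous microRNA activity, and our control shares that burden. Even if one did shift the other, that would be a downstream consequence of the mimic we added, and our attribution would stand.

A third fewer cells amounts to about 0.6 of a population doubling lost over six days, a moderate effect that we have reproduced in three transfections. The earlier counts show when the gap opens, although counts alone do not separate slower division from increased death.

We would conclude that raising either miR-16-5p or miR-519a-3p restrains the growth of Ben-Men-1 cultures, consistent with a growth-suppressive role for each in these cells.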